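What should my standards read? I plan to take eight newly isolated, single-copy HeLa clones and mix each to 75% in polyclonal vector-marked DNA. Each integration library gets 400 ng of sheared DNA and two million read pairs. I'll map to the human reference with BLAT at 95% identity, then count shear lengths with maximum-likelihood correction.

Depth is the usual concern, but two million pairs is ample for a clone that large.

Look instead at the fixed score that every read must reach. Real cases that lack the expected feature fail such rules systematically, much as a fly mutant missing its protein can be discarded for having a normal-sized PCR band. Each standard's reads share one flank, so they can be rejected together, probably where HeLa departs from the reference.

Most standards should appear, but that cutoff can reduce one to almost nothing. Expect even the survivors to read low, perhaps around 50%, because large clones exhaust the available shear lengths despite correction.

Switch to BWA-MEM without an identity cutoff. Filter on mapping quality, three exact bases at the junction and 60 aligned bases. Count unique molecular identifiers or raw reads, which should come much closer to 75%, and inspect all eight standards individually for dropout.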